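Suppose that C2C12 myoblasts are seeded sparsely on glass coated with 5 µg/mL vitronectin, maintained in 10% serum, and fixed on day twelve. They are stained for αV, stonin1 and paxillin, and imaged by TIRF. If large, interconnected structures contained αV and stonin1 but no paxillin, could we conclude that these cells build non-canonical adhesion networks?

The surface here is the receptor's familiar ligand, while the object sought is a large assembly. Binding alone does not tell us how long assembly takes, so such experiments can end before there is anything to see. For that to happen, however, the culture must be short. On vitronectin, large αVβ5 networks take about ten days, which is why fibrillar collagen I is used when they are wanted within three.

These cultures have twelve days, so vitronectin serves. The identification is also sound, since stonin1 marks non-canonical adhesions and the absence of paxillin excludes focal adhesions. Draw the conclusion as proposed, and measure the networks from their αV and stonin1 outlines, which include the extensive regions that have no clathrin.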